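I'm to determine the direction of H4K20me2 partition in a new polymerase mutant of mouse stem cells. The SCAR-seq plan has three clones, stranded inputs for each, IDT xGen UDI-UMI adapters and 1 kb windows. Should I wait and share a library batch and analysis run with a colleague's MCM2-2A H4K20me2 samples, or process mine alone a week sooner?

Background strand imbalance would be the usual concern, but the matched inputs cover that either way.

What I notice is that I'd be measuring a direction with only unknowns in hand. A reversal that affects every sample equally leaves them all in agreement, so only a sample with a known answer can expose it.

Here such a reversal is likely. These adapters reportedly yield the complement of the nascent strand, for reasons unexplained. If I scored forward and reverse read 1 signals as (F − R)/(F + R), all three clones could convincingly point to the wrong strand.

So I'll wait for the shared batch. I'll check that our code doesn't already exchange strands, then multiply the usual score by −1, giving (R − F)/(R + F). Parental histones strongly favour the leading strand in MCM2-2A, so with identical adapters and processing, my colleague's samples should score negative left of initiation zones and positive to the right. If they show the opposite, I'll invert the whole batch before reading my mutant.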